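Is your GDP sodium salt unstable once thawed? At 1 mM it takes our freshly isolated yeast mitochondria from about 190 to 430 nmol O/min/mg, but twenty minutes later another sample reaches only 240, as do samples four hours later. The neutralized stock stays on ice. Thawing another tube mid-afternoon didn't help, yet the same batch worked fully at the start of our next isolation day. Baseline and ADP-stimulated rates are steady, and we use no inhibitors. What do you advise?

GDP breakdown is very unlikely to explain this. Neutralized solutions are normally stable on ice for a working day, and a newly thawed tube would have restored the response. The likeliest explanation lies in the mitochondria, which can give one large GDP response just after isolation, then a smaller one that holds for hours. The cause is uncertain, but your steady baseline and ADP rates suggest a sound preparation.

We suggest these checks on your next isolation day:

- Thaw one tube four hours early, keep it on ice and use it for the very first run. A full response clears the stock.
- Starting 15 to 30 minutes later, repeat until two consecutive responses agree, subtracting each trace's own baseline.
- Run one late sample in a chamber not yet used that day, with fresh buffer. Recovery would indicate carryover or a buffer problem. With only one chamber, delay the first run by 30 minutes on another day, when a weak response would point to age.

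Report the first trace separately, since averaging it into controls would make an inert treatment look inhibitory. Once the response settles, interleave controls and treatments, replicate enough to resolve the smaller increment, and finish with a control. To study the large response itself, have everything ready before the last spin and use one first trace per preparation, assayed at the same age. You could also test whether holding part of the material as a pellet preserves the response.

Continue storing the GDP in single-use aliquots at -20°C or below. We see no reason to replace this batch.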